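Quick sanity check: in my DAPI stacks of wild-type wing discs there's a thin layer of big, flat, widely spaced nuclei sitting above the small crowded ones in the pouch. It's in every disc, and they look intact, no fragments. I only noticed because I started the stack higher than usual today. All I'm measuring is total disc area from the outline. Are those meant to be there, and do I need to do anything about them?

Yes, they're meant to be there. Those are the nuclei of the peripodial epithelium, the thin squamous layer that lies over the columnar cells of the disc proper, separated from them by a narrow lumen. Its cells are broad and flat, so their nuclei look large and widely spaced. Starting the stack higher simply brought them into view.

You don't need to do anything about them. The two layers form one continuous sac and share an outline, so your total area measurements are unaffected and today's discs are comparable with the earlier ones. If you ever count nuclei or measure DAPI intensity in the pouch, just leave out the peripodial slices.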